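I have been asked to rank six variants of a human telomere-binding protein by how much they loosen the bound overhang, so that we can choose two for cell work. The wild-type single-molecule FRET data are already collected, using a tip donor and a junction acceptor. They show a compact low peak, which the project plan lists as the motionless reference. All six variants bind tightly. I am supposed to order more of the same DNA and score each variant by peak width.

The ranking depends on whether this construct can see the motion. If the tip loops toward a spot away from the junction dye, a mobile wild type could look still. A variant that merely shifts the landing spot toward that dye would then look looser. Tight binding does not help me, since a firmly bound complex can still move.

So my order will contain three substrates, all with the tip donor, and with the acceptor at the junction or about four or eight base pairs into the duplex. Half a helical turn changes the dye's face and moves it roughly 1.5 nm. That is a lot when E = 1/[1 + (r/R0)^6]: for a Förster radius R0 of 5.4 nm, reducing the separation r by 2 nm takes E from 0.4 to 0.9.

I will start with wild type on all three in matched conditions, measuring naked DNA and the bound baseline separately for each. Peak width is a poor score because rare, short events barely affect it. Instead I will take frames no longer than 100 ms, examine hundreds of traces per substrate, and record what fraction are dynamic.

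Comparing the distributions of those dynamic traces will show which placement has the broadest reproducible range, and I will use that one for dwell times. It need not be the deepest. The placement with the highest FRET will suggest where the tip comes closest, though dye effects make this rough.

Before calling spikes motion, I need them to persist after washout and stay unchanged across protein concentrations, with binding resistant to competitor DNA. Spikes above the folded bare DNA level would count against refolding. I can also label the protein.

Then I will rank variants by dynamic fraction and dwell times, checking my two candidates at all three positions. This placement effect rests on one system in vitro, so I will not assume that the wild type loops until I see it.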